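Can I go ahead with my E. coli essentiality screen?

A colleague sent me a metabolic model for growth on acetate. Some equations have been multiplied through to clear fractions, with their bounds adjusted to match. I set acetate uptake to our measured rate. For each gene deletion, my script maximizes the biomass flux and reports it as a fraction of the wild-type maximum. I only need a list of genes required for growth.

Your growth ratios come from optimizing a single flux, biomass, which is ordinary flux balance analysis. Multiplying equations through matters when an objective sums over fluxes, as in MOMA or total-flux minimization, because it changes each reaction's weight and can even flip lethality calls. Your objective contains no such sum, and the adjusted bounds allow exactly the same chemistry.

So go ahead. Close the reactions that each deletion disables, maximize biomass at steady state, and call the gene essential if growth falls below your chosen cutoff, such as 1% of wild type.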